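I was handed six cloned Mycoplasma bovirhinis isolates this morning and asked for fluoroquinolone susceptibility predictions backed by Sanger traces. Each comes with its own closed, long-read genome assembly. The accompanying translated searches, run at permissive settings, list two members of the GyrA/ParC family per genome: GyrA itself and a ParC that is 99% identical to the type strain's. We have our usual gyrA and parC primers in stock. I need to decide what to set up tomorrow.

My first question is whether a wild-type parC trace would tell the whole story. In this species it often does not. Field isolates can carry a divergent homolog, parC′, which type-strain primers miss and which may hold the only Ser80 substitution. With isolates of unknown gene content, I would amplify it separately.

Here, though, I know the gene content of every isolate. A protein roughly three-quarters identical to ParC would have appeared in a search loose enough to recover GyrA as well, and closed assemblies leave no gaps for it to fall into. The single ParC is also clearly the ordinary type. There is no parC′ to amplify, so the usual two reactions will do.

My plan is as follows.

1. I will match the stock primers to the assemblies and confirm that the products cover GyrA codons 70–90 and ParC codons 67–87, in Escherichia coli numbering.
2. I will amplify both targets from each cloned culture, with positive and no-template controls. Since both genes are known to be present, a missing band means repeating the reaction.
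3. I will sequence both strands, inspect the traces and translate with genetic code 4.
4. I will predict low susceptibility wherever a GyrA Ser83 substitution accompanies a ParC Ser80 substitution. Wild-type ParC will support higher susceptibility, even with a GyrA change, because GyrA alone discriminates poorly.
5. I will request enrofloxacin minimum inhibitory concentrations (MICs) for any other combination, plus a representative of each predicted group as a routine check. The groups can overlap slightly.

The report will describe expected MIC groups, since clinical breakpoints are not established and the genotype does not promise a treatment outcome. I have no new primers to order, and I can set up twelve reactions plus controls in the morning.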